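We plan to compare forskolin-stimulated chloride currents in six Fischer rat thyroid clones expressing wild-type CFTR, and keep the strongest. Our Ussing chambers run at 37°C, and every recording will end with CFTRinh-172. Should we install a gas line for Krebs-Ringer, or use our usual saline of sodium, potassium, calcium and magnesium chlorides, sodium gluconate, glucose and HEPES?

Most people would worry about unequal leak between clones, but your inhibitor step separates CFTR current from that background.

What caught my eye was the short ingredient list. Cells with ample fuel can lack something else, and comparisons go wrong if some depend on it more than others. Mould-like oomycetes can exhaust a broth's amino acids while still growing, and because species react differently, false metabolic differences appear.

Your saline lacks phosphate. That cuts lumacaftor-rescued F508del-CFTR current roughly 2.5- to 4-fold, understating rescue even as a percentage of wild-type, so rescue experiments need millimolar phosphate with apical sodium.

However, the bias needs a channel sensitive to the omission. All six of your clones carry wild-type CFTR, whose current isn't detectably affected. Keep your usual saline, record the clones under identical conditions, and rank them by inhibitor-sensitive current.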